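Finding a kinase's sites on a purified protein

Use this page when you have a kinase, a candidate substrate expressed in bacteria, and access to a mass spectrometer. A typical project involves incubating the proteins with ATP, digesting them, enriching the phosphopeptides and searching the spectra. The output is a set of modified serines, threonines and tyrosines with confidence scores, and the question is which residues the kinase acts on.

1. Prepare at least three substrate-plus-ATP controls alongside three complete reactions, using one substrate batch. The substrate alone can supply a sizeable share of the sites, perhaps half, however good their scores. This does not hold in every lab, so find out for your material.

2. Give all tubes the same β-casein spike, digestion, enrichment, acquisition and search, running controls first. A control that skips enrichment can look falsely clean.

3. Record how many runs of each kind show each site. Background appears irregularly, so even one control sighting deserves attention.

4. Integrate every phosphopeptide's peak in all runs and divide by the spike signal. A missing identification does not prove absence.

5. Assign a site to the kinase only when it consistently exceeds the controls by more than the variation between replicates. Mark unconfirmed increases as possible, and leave unchanged sites unassigned. If all controls are empty, reproducible sites belong to the kinase preparation.

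6. Publish the control data with each site, so that readers can judge it. If you have no controls, write only that the sites were detected.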